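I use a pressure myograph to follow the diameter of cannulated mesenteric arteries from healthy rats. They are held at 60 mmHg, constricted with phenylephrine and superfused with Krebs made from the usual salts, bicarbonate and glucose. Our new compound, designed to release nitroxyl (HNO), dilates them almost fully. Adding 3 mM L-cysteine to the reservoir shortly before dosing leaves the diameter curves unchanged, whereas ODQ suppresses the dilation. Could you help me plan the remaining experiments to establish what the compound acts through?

The usual approach is to cross off HNO when cysteine does nothing, but that assumes cysteine can block HNO responses in your superfusate. In Krebs without a metal chelator, 3 mM cysteine added only minutes earlier can miss even Angeli's salt, a known HNO donor, in healthy rat mesenteric arteries. EDTA restores the inhibition. Trace copper may oxidize HNO to NO, which cysteine does not block, although this is unproven. Measuring diameter gives you no protection from a buffer problem, so report these curves as inconclusive, with your recipe.

1. Put about 26 µM EDTA in both the superfusate and the luminal solution from the start. This is the change that matters most.
2. Record full curves to your compound and Angeli's salt in parallel, each with and without 3 mM cysteine. Allow five minutes of exposure in the chamber before dosing.
3. Confirm that cysteine inhibits Angeli's salt. The evidence for EDTA is limited to one donor in this artery, and your rig may carry a different metal load. Repeat the check in any group you add, because diabetic arteries can show inhibition in a buffer where healthy ones show none.
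4. Test for NO separately with 100 µM hydroxocobalamin for 15 minutes, expecting DEA/NO to shift roughly four- to eightfold. This does not validate the cysteine test. Nor does your ODQ result, since ODQ inhibits responses to both species.
5. Calculate ΔpEC50 as control pEC50 minus scavenger pEC50, and the fold shift as 10^ΔpEC50. Report ΔpEC50 and the change in maximal dilation with confidence intervals. Either a rightward shift or a lower maximum is inhibition.

If both agents are inhibited, HNO is supported but not proven, because cysteine can also inhibit sulfide donors. If only Angeli's salt is inhibited, extracellular HNO is unlikely. If neither is, the assay has failed.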